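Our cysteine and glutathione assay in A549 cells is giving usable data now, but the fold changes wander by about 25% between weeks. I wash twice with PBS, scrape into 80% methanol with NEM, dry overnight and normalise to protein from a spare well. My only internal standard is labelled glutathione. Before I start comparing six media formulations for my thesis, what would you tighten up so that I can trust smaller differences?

I'd add labelled cysteine first, because labelled glutathione can't correct for cysteine's different losses and ion suppression. React both standards with NEM, freeze single-use aliquots and add them with the extraction solvent, near endogenous levels.

Next, standardise the cultures, since thiols follow confluence and time since feeding. Use one serum lot, a narrow passage range and fresh medium at a fixed time before harvesting at about 70% confluence. Measure protein in each extracted pellet, dissolved in 0.2 M NaOH, using BCA. A spare well misses seeding and scraping differences.

Cut to one PBS rinse of a few seconds, as cysteine turns over quickly, and extract immediately with about 10 mM fresh NEM. Dry only until just dry, without heat, or inject directly if sensitivity allows. The adducts hydrolyse at alkaline pH, so reconstitute in 0.1% formic acid.

To locate the drift, run aliquots of one frozen pooled extract with three weekly batches. If those wander, look at the standards and instrument. If they hold within about 10%, look at culture, harvest and normalisation.

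For the comparison, run all six media every week in triplicate wells, randomising harvest and injection order. Analyse log values with week as a block, counting weeks as your replicates. Start with four to six, since differences below 20% may need more.

Match pyruvate across the media if you can. It binds cysteine reversibly and NEM pulls that cysteine back out, so a drop in free cysteine could go unseen. If pyruvate must differ, report your values as total available cysteine. The glutathione measurement remains valid.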